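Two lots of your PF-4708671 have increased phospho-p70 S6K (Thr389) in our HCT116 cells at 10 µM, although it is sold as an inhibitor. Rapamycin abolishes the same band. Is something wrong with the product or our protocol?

Nothing in this result suggests a fault with the product or your protocol. Increased Thr389 phosphorylation is a documented response to PF-4708671. mTORC1 phosphorylates this site, whereas the compound blocks S6K1's own activity, so the kinase can be highly phosphorylated yet inhibited. Rapamycin inhibits mTORC1, which is why it abolishes the band.

To confirm inhibition, blot the same lysates for phospho-S6 (Ser240/244) and total S6, with rapamycin as the positive control. Expect a decrease relative to DMSO. Avoid relying on Ser235/236, which RSK also phosphorylates, particularly in KRAS-mutant cells such as HCT116.

Some signal may remain because S6K2 is much less sensitive. If there is no decrease, test 1, 3 and 10 µM from fresh stock for one to two hours, and send us the blots and lot numbers if that fails too.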